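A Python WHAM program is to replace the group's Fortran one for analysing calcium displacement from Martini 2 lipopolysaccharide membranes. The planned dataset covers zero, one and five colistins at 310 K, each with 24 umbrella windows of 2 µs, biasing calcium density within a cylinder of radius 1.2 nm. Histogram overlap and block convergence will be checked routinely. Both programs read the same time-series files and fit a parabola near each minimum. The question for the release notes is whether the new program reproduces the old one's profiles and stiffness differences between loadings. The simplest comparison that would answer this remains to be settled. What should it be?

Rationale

The release notes need a statement about two implementations of the same calculation. Given identical samples, bias definitions, bins and temperature, WHAM has a single solution apart from an additive constant, provided the windows overlap. Any larger disagreement than solver tolerance allows must therefore come from the programs or their settings.

Slow calcium exchange and sluggish lipopolysaccharide rearrangement could leave even 2 µs windows imperfectly sampled, and Martini 2 treats divalent ions crudely. Both limitations bear on the physical meaning of the profiles. However, both programs inherit exactly the same errors from the shared files, so neither replicate simulations nor an atomistic reference would sharpen this comparison. Poor overlap could make the result sensitive to stopping criteria, but overlap is already being checked.

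The density coordinate offers room for mismatched units, cylinder normalisation or a factor of two in the spring constant. These would change the shape or scale of the profile, so a direct comparison would expose them without a separate test. An error common to both programs would escape detection, but the claim is reproduction of the old results, which makes an analytical benchmark unnecessary.

Stiffness is more delicate, because curvature responds to bin placement and to the points included near the minimum. Profiles that look alike could still give different fitted values, so the numbers themselves need comparing. A single loading would leave the differences between loadings untested, while processing all three costs almost nothing once the 72 time series exist. Sampling error bars would be too lenient a yardstick, since the sampling noise is shared.

The plan is to run each program once on each of the three loadings with matched settings, set the profiles to a common zero, and report the largest profile discrepancy alongside the fitted stiffnesses and their differences from the colistin-free membrane. Agreement to about 0.01 kT across sampled bins, with stiffness differences matching to the precision quoted, would support the release statement with high confidence. No further work is needed.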